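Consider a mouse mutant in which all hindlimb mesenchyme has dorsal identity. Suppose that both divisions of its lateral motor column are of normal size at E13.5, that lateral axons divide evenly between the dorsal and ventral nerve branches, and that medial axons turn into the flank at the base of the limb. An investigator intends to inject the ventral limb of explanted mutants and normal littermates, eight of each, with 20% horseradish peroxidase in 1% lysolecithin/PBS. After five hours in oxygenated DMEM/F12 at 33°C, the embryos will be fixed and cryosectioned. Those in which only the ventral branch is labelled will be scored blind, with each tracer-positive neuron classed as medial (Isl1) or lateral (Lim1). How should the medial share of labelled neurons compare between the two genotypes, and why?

Horseradish peroxidase enters axons at the injection site, helped by lysolecithin, which permeabilises membranes, and travels back to their cell bodies. The labelled neurons therefore report which axons occupy the ventral limb, whatever the total size of each division.

Could medial axons be present in the mutant limb but fail to label? That would require a defect in uptake or transport that spares the lateral axons beside them. Loading by injury and detergent needs no subtype-specific receptor, both divisions use the same transport machinery, and the medial axons here have a known route into the flank, away from the injection.

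The medial share should therefore be much lower in the mutants. In normal littermates, medial axons supply the ventral limb, so most labelled neurons, roughly 90% or more, will be Isl1-positive. In mutants, medial axons turn away from the dorsalised mesenchyme, while about half of the lateral axons take the ventral branch. Nearly all labelled neurons will be Lim1-positive, leaving a medial share close to zero even though the medial division is intact.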